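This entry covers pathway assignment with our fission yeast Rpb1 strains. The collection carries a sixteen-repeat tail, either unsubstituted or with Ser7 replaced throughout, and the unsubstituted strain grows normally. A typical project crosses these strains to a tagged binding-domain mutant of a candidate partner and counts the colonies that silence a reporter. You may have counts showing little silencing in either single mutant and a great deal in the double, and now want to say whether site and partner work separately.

The natural first move is to read that excess as evidence of separate pathways. However, the native tail has twenty-nine repeats, so your strain has three mutations. Shortening can turn epistasis into strong synergy even when its control looks normal and the site mutant behaves alike at both lengths.

1. Synthesize a native-length array with the site removed throughout, install it at the endogenous locus, and remake the double mutant. Withhold conclusions until you have scored it, because length may matter only when both other changes are present. This is the essential step.

2. Score all eight combinations of length, site and partner. The short, unsubstituted tail with the mutant partner reveals whether truncation alone drives the interaction.

3. Analyse each length separately, since pooling would hide a reversal. With single-mutant frequencies a and b and negligible background, independence predicts a + b − ab and epistasis about max(a, b). Report uncertainty across biological replicates, because these values lie close together when silencing is rare.

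4. Assign the pathway from native length, which represents the natural protein. Epistasis there supports a shared pathway, especially with binding evidence. Synergy only on the short tail means that length buffers the combined defect. Synergy at both lengths makes separate contributions more plausible, although partial-function alleles in one pathway can also synergize.

5. Test the short tail in a sensitized background, such as cells lacking RNA interference, to expose hidden effects. Deleting an array is no substitute, since deletion and shortening can behave differently, and this tail is essential.

6. Check a second phenotype, such as cell separation. Combine the tagged wild-type partner with every tail allele, because a tag can itself produce an apparent double-mutant defect.

The evidence for this reversal comes from one other protein pair, and its frequency and mechanism are unknown. Steps 1 to 3 will show whether it affects yours.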